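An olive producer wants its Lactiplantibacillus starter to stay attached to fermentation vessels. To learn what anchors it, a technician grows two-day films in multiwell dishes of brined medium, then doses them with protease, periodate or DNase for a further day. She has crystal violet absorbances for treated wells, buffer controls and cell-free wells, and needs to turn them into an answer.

Follow the dye through the assay. A control well keeps biomass B, which binds k units of dye per unit, giving a net signal Bk. Treatment multiplies the biomass by f and its dye uptake by g, giving fgBk. Hence

R = (treated reading − its blank)/(matched buffer reading − its blank) = fg.

Calling 1 − R the fraction removed requires g to equal one, which digestion does not guarantee. Protease or periodate may open up the starter's layer while leaving it anchored. Then f stays near one, g rises, and the wells darken. Such darkening does occur, though loosening is only a possible explanation.

Severing the anchor lowers f. That anchor may be extracellular DNA even after two days, and brine does not rule out a DNase response.

Compute R for each reagent and test departures on either side of one. A decrease implicates the target in building or holding the film, while a flat result needs an activity check in brined medium. For an increase, estimate f from treated and control confocal biovolumes, then calculate g = R/f to separate extra dye uptake from extra biomass.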